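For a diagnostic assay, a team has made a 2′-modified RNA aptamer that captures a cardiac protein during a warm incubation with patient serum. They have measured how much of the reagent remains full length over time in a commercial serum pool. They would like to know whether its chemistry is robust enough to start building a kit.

Measure the reagent in at least three separate human sera, none heat-inactivated, alongside a similar, clinically validated aptamer with matching PEG status. The reason follows from how reagent is lost.

During each short interval, nucleases remove a fixed share of the intact fraction F. Thus dF/dt = −kF, giving F = exp(−kt) and a half-life of 0.693/k. Each patient's serum brings its own k, and the spread can exceed tenfold. Multiplying k by ten turns F into F¹⁰, so 90% survival becomes about 35%. Passing a fixed limit in one pool therefore offers little assurance.

An active specimen attacks both aptamers faster, so k(benchmark)/k(reagent) mostly reflects their relative resistance. Obtain that quotient for every serum from matched 37 °C incubations, sampled at zero and from five minutes out to a day.

Keep the chemistry if the quotient is 1 or higher in the most active specimen and enough binding reagent outlasts the assay. This is only a working criterion. How often highly active sera occur is uncertain, so check further specimens from your intended patients.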